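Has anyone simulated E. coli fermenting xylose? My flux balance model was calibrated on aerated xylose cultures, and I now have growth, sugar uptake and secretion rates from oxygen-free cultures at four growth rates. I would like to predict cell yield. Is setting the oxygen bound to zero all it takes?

You also need to replace ATP maintenance, because an aerobic fit absorbs errors in respiratory ATP yield. On glucose, the total is roughly 70 mmol/gDW/h in fast aerobic growth but stays near 20 across anaerobic growth rates.

Xylose needs its own numbers. With oxygen closed and measured growth and succinate fixed, find the total maintenance that makes minimum xylose uptake match each culture. Regress that on growth rate, and replace both the growth-associated slope and the non-growth-associated intercept. Reports from different groups conflict, so verify against acetate, ethanol and formate rates excluded from fitting.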